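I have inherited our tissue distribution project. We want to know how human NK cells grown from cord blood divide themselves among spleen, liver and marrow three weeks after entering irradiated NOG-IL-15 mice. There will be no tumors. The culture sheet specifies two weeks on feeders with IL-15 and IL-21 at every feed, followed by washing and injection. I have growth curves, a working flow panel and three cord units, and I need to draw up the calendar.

Expanded NK cells carry their activation into the animal, however thoroughly I rinse off the medium. In irradiated IL-15 transgenic hosts, that can mean IFN-γ release and weight loss within a day or two. It is often transient, but one unlucky donor could cost me a group long before tissue collection. Removing T cells would only address later graft-versus-host disease.

The essential change is therefore to let the cells quiet down in culture. I can afford to withdraw cytokines because these mice provide human IL-15 afterward. I would not assume that in a host without such support.

1. On day 0, I will start a first expansion, since thawed and re-expanded cells perform less well. I will seed extra to cover losses.
2. On day 10, I will irradiate at 0.9 Gy, because this strain copes poorly with 1.5 Gy. The four-day lead is workable, though not a proven optimum.
3. On day 12, I will stain a sample, wash the remainder and reseed at a million cells per mL in RPMI with 10% serum. I will label the flasks "no cytokines" so that nobody supplements them out of habit.
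4. On day 14, I will stain again. I want less CD69, with viability, CD16, NKp46 and NKG2D preserved.
5. I will then weigh the mice, wash the cells and give a single intravenous dose of ten million. Daily weighing and our approved humane endpoints will apply.
6. I will measure plasma human IFN-γ during the first two days and count human CD45⁺CD56⁺ cells in blood and organs at three weeks.

Resting does not appear to reduce persistence, but support for it is slim, and I cannot take it for granted with cord blood. Each unit gets a small pilot in irradiated mice first. If CD69 stays high or the animals lose weight, I will extend the rest to four days or replace the unit. My report will specify that the distribution describes rested cells.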